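Dear student,

A quick glance at a size-exclusion trace can cost a protein two subunits. The column responds to shape and dissociation as well as mass, so a six-part assembly may emerge where a four-part one should, and even seem to confirm a published structure.

Drug chemists risk a similar mistake when they call a precipitate amorphous because one Raman band matches the melted drug. An unfamiliar crystal form can have its band in that very place. Each observation fits the favoured answer, but fits another equally well. This brings me to your plan.

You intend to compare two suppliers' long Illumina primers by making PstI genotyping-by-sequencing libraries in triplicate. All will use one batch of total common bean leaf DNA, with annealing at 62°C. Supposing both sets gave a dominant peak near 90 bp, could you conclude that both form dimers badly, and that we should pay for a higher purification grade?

Your conclusion would hang on a single coordinate, which cannot tell apart the things that share it. The 90 bp reading is your elution position or Raman band, and dimer is your favoured answer. The alternative has to be learned from bean itself: this peak is probably a mitochondrial amplicon, apparently started by primers that anneal only partially. You could overestimate dimer formation and buy purer primers that behave no better.

Before judging the suppliers, take water, lambda DNA, total DNA and purified nuclear, chloroplast and mitochondrial DNA through the protocol. A peak with water or lambda implicates reagents, while one confined to total and mitochondrial DNA implicates mitochondria. To suppress the latter, wash ground leaf in buffer containing 0.5% Triton X-100 and extract the nuclei that pellet in 10 minutes at 200 g. Then compare your primers using about 24 two-step cycles of 95°C and 72°C, 20 seconds each, reading the traces before any size selection.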